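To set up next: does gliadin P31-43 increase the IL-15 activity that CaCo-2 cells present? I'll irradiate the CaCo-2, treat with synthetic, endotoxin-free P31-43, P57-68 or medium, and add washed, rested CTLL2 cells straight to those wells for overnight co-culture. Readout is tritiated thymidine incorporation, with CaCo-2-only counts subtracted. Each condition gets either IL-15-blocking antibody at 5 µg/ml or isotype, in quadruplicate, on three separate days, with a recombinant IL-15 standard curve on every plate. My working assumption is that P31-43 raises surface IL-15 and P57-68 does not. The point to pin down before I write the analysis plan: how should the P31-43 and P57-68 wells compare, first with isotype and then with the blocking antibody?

Let's follow the signal from one cell to the other. CTLL2 cells need IL-2 or IL-15 to proliferate, and they respond to human IL-15. Once washed and rested, they should incorporate little thymidine unless the CaCo-2 supply that support. Irradiated CaCo-2 can still traffic and present surface proteins, and they are not a meaningful source of IL-2.

We should ask about the peptide, since it is still in the wells when the CTLL2 arrive. To mislead us, it would have to drive cytokine-starved mouse T cells directly, or appreciably amplify their response to IL-15. A short, endotoxin-free gliadin peptide is unlikely to replace their growth factor, and such an effect should survive IL-15 blockade. Amplification is less strictly excluded, but we have little reason to expect it. Peptide added to CTLL2 alone, with and without a low IL-15 dose, would check both cheaply.

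Next we consider whether P31-43 could raise thymidine uptake by the CaCo-2 themselves. Irradiation should keep that small, and subtracting CaCo-2-only wells given the same treatment covers the remainder. As for the antibody, receptor-bound IL-15 can be harder to neutralise than soluble cytokine, but 5 µg/ml is a large excess over what these cells should present. With a neutralising clone, we would expect at worst some residual signal.

So, on your assumption, the isotype wells should show higher net counts with P31-43 than with P57-68, which should sit near medium. With blocking antibody, P31-43 counts should fall substantially and the gap should shrink or vanish. P57-68 and medium may also fall somewhat, because CaCo-2 present some IL-15 at baseline. We should make the peptide-by-antibody interaction the primary test, asking whether the P31-43 minus P57-68 difference is smaller under blockade, and use the standard curve to confirm that responses are below the plateau and express them as soluble IL-15 equivalents.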